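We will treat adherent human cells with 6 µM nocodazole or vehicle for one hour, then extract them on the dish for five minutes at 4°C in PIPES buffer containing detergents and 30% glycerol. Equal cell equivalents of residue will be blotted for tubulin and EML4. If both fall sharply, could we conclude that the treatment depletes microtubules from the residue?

Many reviewers would query the cold, but the extraction is brief and the buffer stabilises microtubules. I looked harder at letting a whole residue stand for one of its parts. Heating polymer-coated nanotubes overstates their coating in this way, probably because the tubes also burn and add to the weight lost.

Here, trouble requires another retained structure to contribute enough of the measured protein to obscure the change. That happens with dynein, which rises after nocodazole, apparently by moving to the nuclear envelope. Your readouts, however, are tubulin, the polymer's own subunit, and EML4, which is known to leave the residue along with it under these conditions.

A fall in both would justify your conclusion. Proceed with these two markers as proposed.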